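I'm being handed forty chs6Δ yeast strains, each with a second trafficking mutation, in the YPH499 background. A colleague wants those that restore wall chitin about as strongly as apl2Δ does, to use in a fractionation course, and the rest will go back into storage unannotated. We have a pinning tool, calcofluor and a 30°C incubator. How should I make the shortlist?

This will be a pass-or-fail test pitched at a strong response, and such tests lump faint positives with negatives. A stain that detects LRRK2 protein in human cells can miss it in mouse cells, probably because there is less.

The yeast equivalent is a partial suppressor looking resistant on YPD with 50 µg/mL calcofluor. To find one, I'd need neutral-buffered synthetic medium, since doubling the dye can inhibit mutants without extra chitin.

Some of my forty may well be hidden in that way. But only strong suppressors are wanted, so a weak one stays off the list whether I detect it or not. Ordinary YPD with 50 µg/mL will do. I'll spot dilutions with and without dye, alongside chs6Δ and chs6Δ apl2Δ, and shortlist those inhibited like the latter for the usual chitin measurement.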